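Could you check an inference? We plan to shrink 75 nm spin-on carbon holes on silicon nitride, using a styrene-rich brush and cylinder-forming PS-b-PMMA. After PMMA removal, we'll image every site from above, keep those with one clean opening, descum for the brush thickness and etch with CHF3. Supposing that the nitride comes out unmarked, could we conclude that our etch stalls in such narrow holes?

Missing cylinders would be the usual objection, but you are screening those out. My concern is that one coating has to condition two different solids. A coating can take differently on each, and a material that orders against surfaces may then build layers on the bottom that are invisible from above. If your nitride attracts PMMA, the etch could be landing on polymer, and you would blame hole width for a blockage.

This happens with TEOS oxide. A styrene-rich brush can make the carbon walls PS-wetting while the floor stays PMMA-wetting, possibly because it grafts more sparsely there. The floor collects its own PMMA layer, and the attached PS forms a plug tens of nanometers thick beneath the cylinder.

For nitride this is only a suspicion, so test it. Coat brushed and unbrushed carbon and nitride coupons with lamellar PS-b-PMMA at 1.25 periods and anneal, including bare oxide as a PMMA-wetting reference. Islands on brushed carbon and holes on brushed nitride would predict a plug. Confirm by cross-sectional TEM after PMMA removal, and clear whatever you measure with directional oxygen plasma before judging the CHF3 etch.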